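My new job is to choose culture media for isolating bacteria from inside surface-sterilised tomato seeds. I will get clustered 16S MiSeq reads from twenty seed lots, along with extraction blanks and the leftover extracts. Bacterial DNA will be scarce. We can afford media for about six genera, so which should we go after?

The shopping list depends on which genera are really in the seeds. Crossing off those in blanks won't settle that, since minor contaminants pop up irregularly and can miss every blank.

I'll first amplify five aliquots of one blank extract. If they share a dominant contaminant, I'll remove clusters under 50 reads and note each extraction control's top five. Whichever is most abundant in a given lot sets that lot's benchmark.

Anything above the benchmark counts. Anything between a fifth of it and the benchmark is likely, provided all blanks lack it. The rest goes, including some real rarities.

That fifth isn't established for our kit. I'll scale blank taxa to their replicate's leading contaminant, move the cutoff to where sporadic ones proliferate, and check it with a diluted, staggered mock community. A seed resident that is also a dominant contaminant will stay unresolved.

Without a benchmark, I need qPCR and, at low load, replicate PCRs, keeping only repeatable taxa that controls don't account for.

I'll buy media for accepted genera first and give any spare places to likely ones.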